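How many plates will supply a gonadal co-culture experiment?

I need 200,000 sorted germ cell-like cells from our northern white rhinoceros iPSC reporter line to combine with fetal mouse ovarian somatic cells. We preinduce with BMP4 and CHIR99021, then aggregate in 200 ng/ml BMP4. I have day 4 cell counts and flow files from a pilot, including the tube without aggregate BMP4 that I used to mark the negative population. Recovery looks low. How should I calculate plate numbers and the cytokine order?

Reanalyze the pilot before buying anything, because the plate count depends on which medium you scale up. Your negative tube received BMP4 and WNT stimulation during preinduction. For some lines that exposure appears sufficient, and BMP4 in the aggregates reduces output. You could be paying for a cytokine that lowers your harvest while gating away real positives.

Redraw the gate from undifferentiated and reporter-free samples acquired with matching settings, and score the BMP4-free tube as a production candidate. Then run 0, 20, 60 and 200 ng/ml with equal replication. The case for omission rests on little evidence, so confirm your choice in a fresh induction. Check sorted cells for SOX17, TFAP2C, POU5F1, NANOS3 and decreased SOX2, remembering that these do not guarantee maturation in co-culture.

For the best condition, calculate:

Aggregates needed = 200,000 ÷ (live cells per aggregate × positive fraction × fraction recovered after sorting).

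Divide by usable wells per plate, round up and add a margin for batch variation. Even if zero proves best, order BMP4 for preinduction, because germ cell specification still requires BMP.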